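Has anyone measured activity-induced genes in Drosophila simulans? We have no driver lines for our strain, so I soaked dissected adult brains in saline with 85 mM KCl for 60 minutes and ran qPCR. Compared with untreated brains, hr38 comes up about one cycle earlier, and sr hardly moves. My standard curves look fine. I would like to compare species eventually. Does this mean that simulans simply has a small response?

You cannot conclude that yet, because melanogaster would look much the same under those conditions. Its dissected brains respond more slowly to KCl than to optogenetic or thermogenetic firing, for unknown reasons. After an hour, hr38 has only doubled or tripled, sr has barely risen, and most induced genes are stress genes. Your depolarization may have worked perfectly well.

Repeat the experiment with 90 uninterrupted minutes in KCl, and transfer the brains directly into lysis buffer. Keep your 85 mM, removing as much NaCl as you add KCl in molar terms. Hold control brains in normal saline for the same period, and collect some straight after dissection so that you can see what incubation itself does.

The 90-minute recommendation rests on limited melanogaster evidence and is not a known peak, so check it in your species. Sample at 60, 90 and 120 minutes, measuring a heat-shock gene as well. Adopt the first time at which the hr38 shift stands well clear of your scatter and stress no longer dominates.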